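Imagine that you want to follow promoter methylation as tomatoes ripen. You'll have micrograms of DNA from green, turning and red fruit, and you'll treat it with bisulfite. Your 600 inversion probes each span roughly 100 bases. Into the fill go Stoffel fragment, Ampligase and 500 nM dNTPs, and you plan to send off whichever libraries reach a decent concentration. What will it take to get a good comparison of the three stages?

Look first at the nucleotides. We all tend to think that more substrate means more product. Yet in this kind of capture, 500 nanomolar can leave you a smaller share of reads with an insert than 5 to 50 nanomolar does. Nobody has established why. And library concentration won't warn you, since empty circles count toward it too.

So start at 50 nanomolar, with 100 nanograms of converted DNA, and fill for sixteen hours at 50 degrees. Please don't trim those conditions. Cut the fill to two hours, use ten nanograms, or capture at 57 to 60 degrees, and you lose over half of your best insert fraction.

Now, labs don't all get the same result here, so ask your own tomato DNA. Sequence duplicate captures at 5, 50 and 500 nanomolar. Call a read empty if fewer than five bases separate the arms. At matched depth, compare insert fraction, unique on-target molecules and coverage, because the lowest level can cover fewer targets. If low dNTP comes out ahead, use it for all three stages. If 500 does just as well, stay with it.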